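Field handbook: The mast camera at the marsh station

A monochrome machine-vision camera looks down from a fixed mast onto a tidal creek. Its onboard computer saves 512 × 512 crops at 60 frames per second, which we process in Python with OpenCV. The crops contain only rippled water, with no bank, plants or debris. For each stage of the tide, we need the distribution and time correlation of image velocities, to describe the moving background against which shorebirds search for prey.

Use Kanade-Lucas-Tomasi tracking with a very large window and no coarse pyramid levels. Although a deforming surface seems to call for small patches, even 31 pixels can give large false jumps, probably because one changing ripple gets matched to another. Jumps raise variance and kurtosis and weaken time correlations.

1. Call `cv2.calcOpticalFlowPyrLK` with `winSize=(129, 129)` and `maxLevel=0`, which means one level in OpenCV. This is the decisive choice and is worth the slower processing. The window takes in many ripples at once, and the single level keeps the search nearby.

2. Track each step forward and then back, and drop a point if its status flag fails or it returns more than 8 pixels from its origin. Water changes between frames, so a 0.25-pixel cutoff can cost you most trajectories.

3. Choose minimum-eigenvalue features with `cv2.goodFeaturesToTrack` on the middle frame of each interval. Follow them 32 frames into the past and 32 into the future, which catches more brief features. Repeat on many frames to accumulate enough complete tracks.

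4. Take v(t) = x(t+1) − x(t) and remove the mean pooled over all the recording's trajectories before computing statistics. Centring each track separately creates false anticorrelation at long lags.

5. Try widths of 31, 65 and 129 pixels on a short creek clip, because the recommended values come from qualitative tuning on little footage. Watch the overlaid tracks, look for lone velocity spikes, and log the surviving fraction. Adopt a narrower window only if jumps are just as rare, and add a level only if real motion outruns the tracker. A rigidly shifted test image cannot establish accuracy on water.

6. Record the limits so that others read the output correctly. Wide windows blur fine motion, overlapping windows are not independent, and retaining only successful tracks tends to understate variance and kurtosis. Image velocity need not equal the tidal current.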